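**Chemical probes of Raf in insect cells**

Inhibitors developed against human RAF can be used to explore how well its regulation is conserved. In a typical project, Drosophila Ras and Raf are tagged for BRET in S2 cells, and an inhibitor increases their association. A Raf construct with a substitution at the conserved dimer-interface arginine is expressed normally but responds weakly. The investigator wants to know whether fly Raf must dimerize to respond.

The weak response may reflect poorer drug binding, because interface substitutions can alter the distant pocket. Human BRAF can lose several-fold affinity for some inhibitors and none for others, and these values cannot be assumed for flies.

For each probe, measure tracer displacement from both purified fly kinase domains under conditions of little depletion. Determine each protein's tracer Kd and calculate Ki = IC50 / (1 + [tracer]/Kd). Extend cellular dosing wherever affinity falls. Infer dependence only when drug binding is preserved, or saturation is demonstrated, and a separate cellular assay confirms that dimers are eliminated.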